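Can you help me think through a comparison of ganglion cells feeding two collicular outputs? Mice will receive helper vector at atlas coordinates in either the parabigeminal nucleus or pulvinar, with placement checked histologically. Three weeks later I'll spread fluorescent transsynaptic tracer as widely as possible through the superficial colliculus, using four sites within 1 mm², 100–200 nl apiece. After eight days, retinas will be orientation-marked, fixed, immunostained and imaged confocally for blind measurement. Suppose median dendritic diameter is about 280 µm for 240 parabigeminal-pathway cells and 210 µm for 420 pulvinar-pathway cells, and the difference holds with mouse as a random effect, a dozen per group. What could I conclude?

A difference of 280 versus 210 µm is a third in diameter and nearly 80% in field area. If it proved misleading despite correct placement and consistency across mice, the likeliest unseen cause would be retinal position, since dendritic size varies across the retina and injection histology does not show where the labelled cells lie.

To explain the whole gap, however, the pathways would have to sample consistently different regions along a steep size gradient. Both groups receive the same broad, four-site collicular injections, which should label largely overlapping retinal territory, and chance differences in placement should average out over a dozen mice each. Mouse size gradients are also modest overall, although some types, notably alpha cells, vary appreciably. A 70 µm shift in the pooled median would require marked regional segregation, which is unlikely here. The orientation marks allow this to be confirmed by comparing cells at matched positions.

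The reasonable conclusion is that labelled ganglion cells feeding the parabigeminal pathway have larger dendritic fields, on the whole, than those feeding the pulvinar pathway. This most likely reflects different mixtures of cell types, though distinguishing that from size differences within types requires classifying the cells.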